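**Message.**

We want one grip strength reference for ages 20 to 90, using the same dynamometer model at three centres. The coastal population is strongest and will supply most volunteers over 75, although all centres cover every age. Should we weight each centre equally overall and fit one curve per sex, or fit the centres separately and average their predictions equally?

**Reply.** Your contributors change along the very axis you're modelling. A trend then mixes real change with the differences between those entering and leaving. Ship surveys can similarly miss ocean warming, probably because their routes wander into colder water.

Your coastal volunteers could prop up the old end, understating decline and making ordinary elderly people look weak. For grip, that is a suspicion. In spirometry, it probably explains why pooled GLI 2023 vital capacity exceeds even the earlier European prediction after about 78 in women and 91 in men.

Take the second route. A constant weight per group lets composition leak into the age curve, whereas an average of predictions must stay within their range. To see how much it matters, multiply each centre's weight by its count in each age band, and divide by the band's weighted total. If those shares trend, overlay both fits, which should reveal any late flattening.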